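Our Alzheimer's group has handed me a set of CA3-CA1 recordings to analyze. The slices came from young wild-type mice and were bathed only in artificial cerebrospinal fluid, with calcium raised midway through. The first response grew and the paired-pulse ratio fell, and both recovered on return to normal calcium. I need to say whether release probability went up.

With amyloid β present, I would check an unchanged ratio by FM1-43 imaging, since release can still shift either way with dose. Resting receptor desensitization might hide a rise there, though that idea is unreplicated and labs' mixed findings on desensitization call for local controls.

These slices never encountered added or overproduced amyloid, so the ordinary reading applies. I'll divide mean second slope by mean first slope for each period and compare within slices. A reversible fall alongside a larger first response supports increased release probability, and I'll report that.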